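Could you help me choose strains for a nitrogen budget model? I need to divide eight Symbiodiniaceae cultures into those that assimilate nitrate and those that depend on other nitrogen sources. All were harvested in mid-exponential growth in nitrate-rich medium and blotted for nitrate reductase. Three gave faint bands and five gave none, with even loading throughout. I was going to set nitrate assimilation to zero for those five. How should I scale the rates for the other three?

The usual shortcut is to treat band strength as a measure of nitrate use, but these algae can grow steadily on nitrate with no visible band. Your five zeros are unsupported, as is any ranking of the other three.

First find out which strains can accumulate the enzyme. Starve at least three exponential cultures per strain of nitrogen for four days, take a baseline, and divide them among 500 μM nitrate alone, 500 μM ammonium and no nitrogen. Illuminate at about 150 μmol photons per square metre per second, harvest after three and six hours, and process without delay. Few strains have been characterised, so try other timings for any that fail to respond.

Normalise the background-corrected 110 kDa band to cytochrome f, running purified plant enzyme and an induced extract alongside. If the plant enzyme shows but a strain stays blank, check induction, extraction and antibody recognition.

Then obtain your model's rates from nitrogen-15 nitrate incorporation under the conditions being modelled. Even an induced band cannot supply a rate, because antibodies also detect inactive enzyme.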